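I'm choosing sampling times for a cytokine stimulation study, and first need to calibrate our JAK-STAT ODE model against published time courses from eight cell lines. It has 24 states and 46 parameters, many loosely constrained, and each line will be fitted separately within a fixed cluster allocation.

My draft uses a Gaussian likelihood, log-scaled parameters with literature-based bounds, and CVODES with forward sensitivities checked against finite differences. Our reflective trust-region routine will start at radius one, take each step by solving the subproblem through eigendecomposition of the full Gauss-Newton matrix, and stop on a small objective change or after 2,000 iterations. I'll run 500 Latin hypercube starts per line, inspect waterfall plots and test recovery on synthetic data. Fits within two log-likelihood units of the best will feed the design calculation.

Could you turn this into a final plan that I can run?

Your allocation will mostly go on integration. Forward sensitivities mean 1,128 equations per solve, beside which decomposing a 46 by 46 matrix is negligible. Incorrect gradients are also unlikely to survive your finite-difference check.

I am more concerned about where each step goes. With many loose parameters, the Gauss-Newton matrix will be nearly singular, and an exact subproblem solution can spend much of its length along almost flat directions. Those moves may hit bounds or leave the region where the quadratic approximation holds. The step is then shortened or the radius shrinks, the objective barely changes, and your stopping rule records convergence. I can't predict how often this will happen, but a ragged waterfall plot would reveal it only after the budget was spent.

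The surviving fits then become your estimate of uncertainty. They record where the optimizer stopped, so even well-converged runs may give nearly identical trajectories while other acceptable ones go unrepresented. Your design could then overlook the most informative times, despite good recovery on synthetic data.

Keep the likelihood, scaling, bounds and solver, but first run 50 identical starts on two lines with both your full step and a two-dimensional subspace step spanning the scaled gradient and a regularized Gauss-Newton direction. Adopt whichever reaches the best objective with a small projected gradient more often per CPU hour. Run the synthetic test and the 500 starts per line with it, trimming starts if needed to reserve about a fifth of the allocation. Spend that reserve pushing predictions at candidate sampling times up and down while staying within two log-likelihood units of the best fit, and add those parameter sets to the design calculation.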